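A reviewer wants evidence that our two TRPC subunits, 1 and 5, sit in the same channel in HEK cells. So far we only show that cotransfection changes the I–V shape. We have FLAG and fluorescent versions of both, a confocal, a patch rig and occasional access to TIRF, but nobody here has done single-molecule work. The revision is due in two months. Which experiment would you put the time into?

I'd put the time into a dominant-negative pore experiment, which tests whether the subunits share a functional channel. Make or request a nonconducting TRPC1 pore mutant, cotransfect it with fixed TRPC5 at 1:1 and 3:1, and record responses to 100 nM englerin A.

Compare against equal wild-type TRPC1, which itself reduces inward current, and confirm by biotinylation that surface TRPC5 is comparable. Alongside, run reciprocal co-IPs with your existing tags, using mixed lysates from singly transfected cells as the control.

If the mutant isn't ready in three weeks, pair the co-IPs with acceptor-photobleaching FRET on the confocal, including an unrelated membrane protein control, though FRET only shows proximity. I'd attempt TIRF subunit counting only if the reviewer demands stoichiometry and you find an experienced collaborator.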